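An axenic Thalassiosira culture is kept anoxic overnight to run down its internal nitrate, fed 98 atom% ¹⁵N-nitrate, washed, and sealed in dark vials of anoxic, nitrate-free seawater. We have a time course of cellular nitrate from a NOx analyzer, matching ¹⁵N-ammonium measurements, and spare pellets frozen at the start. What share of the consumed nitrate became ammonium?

Start with what a cell contains. Starvation leaves an amount U of old nitrate, loading adds an amount T of tracer, and washing removes neither. Neglecting natural ¹⁵N, the store's labeled fraction is

f = 0.98T / (T + U).

Emptying a store can take days, so U may rival T, putting f near one half.

Now let the store fall by D, with a share Y becoming ammonium. The analyzer registers all of D, but only fD carries label. The gain in excess ¹⁵N-ammonium is therefore P = YfD, which gives

Y = P / (fD).

The obvious ratio, P/D, actually equals Yf. With a half-labeled store, even complete conversion would leave half the nitrogen apparently missing.

Since U is unknown, f must be measured. Freeze and thaw at least three starting pellets repeatedly, determine ¹⁵N-nitrate and total nitrate in each extract, correct for adhering medium, and take their ratio. Propagate its uncertainty into Y.

The derivation treats f as constant, so confirm that no external nitrate enters the cells. Correct nitrite and gas yields likewise before interpreting any remainder.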